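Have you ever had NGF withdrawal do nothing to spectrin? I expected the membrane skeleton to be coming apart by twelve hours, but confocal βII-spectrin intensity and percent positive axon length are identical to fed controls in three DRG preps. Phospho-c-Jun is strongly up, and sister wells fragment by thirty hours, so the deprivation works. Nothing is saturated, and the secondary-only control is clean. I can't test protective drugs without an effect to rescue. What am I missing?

You're probably missing a change in organization. Twelve hours without NGF can disorder spectrin's roughly 190 nm periodicity while leaving it in the axon, and conventional confocal can't resolve that, so intensity and coverage look unchanged.

Image your existing fed and twelve-hour samples by STED if the dye and mountant suit it, or stain spares for STORM. Use pixels of about 20 nm for STED, trace 1 to 2 µm stretches of single, unfragmented distal axons, and compare autocorrelation amplitude at 190 nm. Pick them blind in a tubulin channel, aiming for 30 or more per condition per prep, and treat each prep as one replicate.

Check the fed axons first. Proximal stretches may be poorly periodic even when healthy, so confirm your sampling zone there. If distal bands are weak too, there is little lattice to lose, so try older cultures or better labeling. An hour of latrunculin A at around 5 to 10 µM is a useful control for whether you can detect disruption. If both groups are nicely periodic, sample at 6, 12, 18 and 24 hours.

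Without super-resolution, try a brief Triton extraction in cytoskeleton-stabilizing buffer before fixation, which may reveal loosened spectrin, or blot for the 145/150 and 120 kDa αII-spectrin cleavage products, though these may appear late. Meanwhile, you already have an effect to rescue: screen your drugs against fragmentation at thirty hours, then check whether the hits also preserve the lattice. Keep measuring coverage alongside periodicity, and include fed, drug-only controls. Jasplakinolide at 10 µM can preserve the bands yet leave some stretches without spectrin, so scoring only stained stretches would overstate protection.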